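When does finding nothing mean that nothing was there? In leaf cells, the actin regulator ARP2/3 can disappear during routine antibody staining. The fixative probably secures it too poorly to withstand the detergent, since adding a crosslinker first keeps it in place.

In gently heated yeast, a protein can form visible clusters yet fail to pellet with the usual granule markers, probably because it detaches when cells are broken. Both methods report only what withstands handling.

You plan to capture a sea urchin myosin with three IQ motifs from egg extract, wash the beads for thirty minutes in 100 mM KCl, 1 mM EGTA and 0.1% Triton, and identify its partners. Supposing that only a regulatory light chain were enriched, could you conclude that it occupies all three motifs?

Your half hour of washing, like the detergent or the lysis, gives weak partners time to escape. The regulatory chain could persist as the granule markers do, and you would overstate its share.

You could conclude only that it binds most durably. Myosin-19 gives this very result, probably through washout, although calmodulin apparently fills most sites of its functioning motor in EGTA. To find out whether yours is similar, add a pulldown in 1 mM calcium. Whatever that shows, titrate calmodulin (0–10 µM) and regulatory chain into gliding assays in EGTA, apart and together. Rescue by calmodulin would suggest vacant sites. If extra regulatory chain undercuts that rescue, supply it solely by coexpression and keep calmodulin saturating.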